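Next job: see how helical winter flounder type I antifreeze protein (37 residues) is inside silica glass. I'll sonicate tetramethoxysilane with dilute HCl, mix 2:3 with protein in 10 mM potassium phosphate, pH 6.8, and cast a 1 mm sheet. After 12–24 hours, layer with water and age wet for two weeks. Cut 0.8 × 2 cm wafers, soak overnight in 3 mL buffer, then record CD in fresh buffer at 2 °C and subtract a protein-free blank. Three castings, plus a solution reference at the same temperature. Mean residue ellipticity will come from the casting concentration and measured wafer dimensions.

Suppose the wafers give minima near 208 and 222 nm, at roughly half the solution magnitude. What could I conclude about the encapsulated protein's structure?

Consider what the peptide encounters after mixing. It first meets methanol released from the silane, which could alter its folding, but that is largely washed away before measurement. Its helix also frays when warm, but should re-form at 2 °C. Neither is likely to leave a lasting twofold change.

Meanwhile, the silica sets around it as a water-filled network with pores typically several nanometres across. Your peptide is only about 3.3 kDa, a rod roughly 1 nm wide and 5.5 nm long, and is flexible when partly melted. It has little net charge to hold it to the negative silica, so it is much less securely trapped than a larger globular protein.

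It then has two weeks to wander into the overlying water. Its free diffusion coefficient is roughly 2 × 10⁻⁶ cm²/s, giving an escape time from a 1 mm sheet of about an hour. Even a hundredfold slowing makes that only days. Next, a 0.16 mL wafer sits in 3 mL of buffer, which at equilibrium would leave only about 5% of the mobile peptide inside. Some will be caged or adsorbed, but losing half is entirely plausible. Your calculation would count all the escaped peptide as still present, and the blank cannot correct that.

You could conclude that the retained peptide has substantial helical structure, but not that encapsulation halves its helicity. The likeliest reading is that you have less peptide, still largely helical. Check whether the wafer spectrum scales onto the solution spectrum: simple loss preserves the shape, whereas substantial unfolding moves the 208 nm minimum to shorter wavelengths and weakens 222 nm relative to it. To obtain a real mean residue ellipticity, measure peptide in the ageing water and soak buffer by HPLC, or in the wafer by amino acid analysis. Absorbance at 280 nm will not work, because this peptide lacks aromatic residues.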